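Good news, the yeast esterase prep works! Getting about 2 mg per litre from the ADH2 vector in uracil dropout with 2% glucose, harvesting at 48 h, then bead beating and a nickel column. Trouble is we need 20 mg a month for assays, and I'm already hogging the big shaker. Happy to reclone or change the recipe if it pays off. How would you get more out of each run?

I'd keep the vector and move the production culture into rich medium. Your likeliest limit is ADH2 itself, which is strong in cells grown on ethanol but can stay weak after glucose runs out in lean defined medium. It can work well in YPD, which also usually gives several times the biomass, so 20 mg from two or three litres a month is a reasonable target.

1. Grow the starter in uracil dropout with 2% glucose, so the cells go in carrying the plasmid.
2. Inoculate at an OD600 of about 0.1 into 1% yeast extract, 2% peptone and 1 to 2% glucose. Some plasmid loss is tolerable over one batch, but never passage in this medium.
3. Shake at 30 °C and 220 to 250 rpm in baffled flasks no more than a fifth full, because growth on ethanol needs oxygen.
4. Try this first in 50 mL cultures on a small shaker, comparing both glucose levels with your current recipe at 48 and 72 hours. Measure activity per mL of culture with your usual substrate, subtracting an empty-vector control for native esterases.
5. Check lysis under the microscope, since late-phase yeast are tough and you could be discarding half your enzyme. Aim for at least 80% breakage with 0.5 mm beads, using six to ten one-minute bursts with cooling between them.
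6. Bring the cleared lysate to pH 7.5 to 8 before loading, as yeast extracts turn acidic and then bind nickel poorly. Assay the flow-through, and add resin if activity is escaping. Avoid PMSF and AEBSF, which can inactivate serine esterases.

If fewer than about half the cells are still Ura+ at harvest, use double-strength dropout medium buffered at pH 6, or replace the dropout mix with 1 to 2% casamino acids plus tryptophan and adenine, which keeps uracil selection.

I'd only reclone if those changes leave you short. If you need to stay in dropout, first swap ADH2 for the SSA1 promoter, whose expression rises as glucose runs out and suits a 48 hour harvest, or HXT7 for a one-day run. The gain for your esterase is uncertain, so compare activity with your current vector in small flasks. Beyond that, secretion from Pichia would be my choice for a naturally secreted esterase, while a cytosolic or bacterial one deserves a trial in E. coli at 18 °C.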